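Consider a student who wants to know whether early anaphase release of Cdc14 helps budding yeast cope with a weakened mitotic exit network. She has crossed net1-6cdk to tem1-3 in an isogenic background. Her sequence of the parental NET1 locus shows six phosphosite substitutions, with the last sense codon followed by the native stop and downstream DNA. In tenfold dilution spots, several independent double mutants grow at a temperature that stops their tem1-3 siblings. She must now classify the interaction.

The reading frame ends at its native stop codon, so this Net1 protein carries no C-terminal tag. An allele needs rebuilding before a cross when it contains a tag as well as the intended substitutions, because the combination can reverse an interaction, and a tagged wild-type control cannot exclude that. The TEV-9Myc version of net1-6cdk, for instance, reportedly worsens exit network mutants. Here the substitutions are the only changes. The student should score the plates as usual, comparing siblings at each temperature, and report that net1-6cdk suppresses the temperature sensitivity of tem1-3.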